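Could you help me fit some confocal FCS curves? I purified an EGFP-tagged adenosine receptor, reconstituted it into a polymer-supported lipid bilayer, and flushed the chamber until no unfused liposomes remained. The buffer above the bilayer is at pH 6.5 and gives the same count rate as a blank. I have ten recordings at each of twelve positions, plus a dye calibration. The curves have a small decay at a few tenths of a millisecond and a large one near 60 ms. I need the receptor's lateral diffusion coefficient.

Use the ordinary model of one diffusing membrane species with blinking.

In a living cell, I would hesitate over that early decay. The focus reaches well into the cytoplasm, where tagged receptor on internal membranes can diffuse through it in about a millisecond and be mistaken for blinking. You have a single bilayer under buffer that reads as blank, so there is no such pool. Reversible protonation of EGFP is a reasonable explanation at your pH, and an added 3D diffusion term would only compete with it for amplitude.

1. Obtain the lateral focal radius from your calibration, using w₀ = √(4·Ddye·τdye) and the dye's diffusion coefficient at the measurement temperature.

2. Inspect the intensity traces. Discard recordings with obvious bleaching, focus drift, or spikes from aggregates.

3. Average the remaining curves at each position, and use the standard error at each lag to weight the fit.

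4. Fit G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞. Here N is the apparent particle number, T is the dark fraction, τT is the blinking time, τD is the diffusion time, and G∞ is the offset. Start τT at 0.3 ms and τD at 60 ms. Begin the fit at about 20 µs to leave out most of the triplet decay and detector afterpulsing.

5. Check that the weighted residuals scatter around zero through both decays and that the offset is small.

6. Calculate D = w₀²/(4τD) for each position, and report the mean and spread along with the temperature and lipid composition.

Your twelve positions describe variation within one bilayer, so repeat the reconstitution if you want an uncertainty that also covers sample preparation.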